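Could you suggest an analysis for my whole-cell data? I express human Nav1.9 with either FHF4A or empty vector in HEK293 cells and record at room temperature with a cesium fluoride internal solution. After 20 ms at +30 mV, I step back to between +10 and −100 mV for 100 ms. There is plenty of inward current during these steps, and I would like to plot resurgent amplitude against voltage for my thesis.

Your traces arise from three overlapping currents. An immediate tail decays, FHF-mediated resurgence peaks near 2 ms, and a sustained current develops over tens of milliseconds even without FHF. That last component is probably window current, so plotting each sweep's maximum could mislabel it.

Use your vector cells to fix an interval after the tail and before the slow growth, starting at 4 ms or earlier if tails allow. At each voltage, plot 100 × (largest leak-subtracted inward current in that interval)/(peak transient current). Graph late current separately. Subtracting it would erase real resurgence.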